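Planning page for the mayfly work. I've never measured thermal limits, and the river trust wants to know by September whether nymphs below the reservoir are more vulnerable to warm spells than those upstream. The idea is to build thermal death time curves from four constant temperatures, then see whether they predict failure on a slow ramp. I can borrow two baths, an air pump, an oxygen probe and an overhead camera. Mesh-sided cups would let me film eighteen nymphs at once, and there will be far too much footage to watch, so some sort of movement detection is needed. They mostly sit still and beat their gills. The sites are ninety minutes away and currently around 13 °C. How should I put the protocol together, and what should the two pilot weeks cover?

I'll use failure to respond to a stimulus as the endpoint, with video as backup until validated. Ordinary tracking would score a resting nymph as dead, so detection needs to measure gill beating through pixel changes in each cup.

1. On days 1 to 3, I'll collect one species at similar sizes, skipping nymphs with black wing pads, and install loggers at both sites, since vulnerability also depends on exposure. Nymphs travel in aerated cool boxes, then get 48 hours at 13 °C. That needs a chiller or controlled fridge.
2. On days 4 and 5, I'll try six nymphs each at 26, 29 and 32 °C as starting guesses. Failure means no response to a gentle pipette jet on two successive checks, spaced at about a tenth of expected survival time. I want four temperatures giving failure between roughly 15 minutes and six hours.
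3. On days 6 to 10, I'll check that gills are visible with all eighteen cups in frame, then compare automated gill arrest with hand-scored failure in about 30 nymphs. Empty cups and dead nymphs will set the noise threshold for static runs. The airstone goes behind a baffle to limit ripples, with oxygen above 90% saturation inside the cups. If detection fails, I'll score by hand.
4. On days 11 to 14, I'll rehearse a static run and a ramp from 13 °C at 0.05 to 0.1 °C/min, with handled controls at 13 °C, then fix the protocol. Control survival below 90% means sorting out holding first.

The ramp needs its own threshold, from empty cups and dead nymphs filmed throughout, and its own check against hand scores. Missed faint beats can make static endpoints early, while bubbles in warming water may count as movement after failure and make ramp endpoints late. Nymphs would then seem to outlast the curves' prediction. Mesh cups may behave differently, so I'll establish the direction of error in each assay.

The main experiment needs about 18 nymphs per site per temperature, split across at least two runs with sites mixed. Adding ramps and controls makes about 110 per site. I'll regress log failure time on temperature and site, with their interaction, treating survivors as censored, and predict ramp failure where accumulated injury reaches one.

For the trust, I'll compare each curve with that site's logged warm spells, flagging multi-day predictions as extrapolation and noting that two sites can't isolate the reservoir's effect.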